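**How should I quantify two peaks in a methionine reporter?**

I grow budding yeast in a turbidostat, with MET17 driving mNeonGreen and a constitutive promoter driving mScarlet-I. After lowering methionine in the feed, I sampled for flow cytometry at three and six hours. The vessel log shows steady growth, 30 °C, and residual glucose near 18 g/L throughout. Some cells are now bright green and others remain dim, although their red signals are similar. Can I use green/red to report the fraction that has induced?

**Best answer**

The normal choice is indeed green/red, whose flaw is that anything dimming just one protein looks like a change in expression. For your pair, the case to remember is glucose removal or exhaustion. Some yeast cells then become acidic enough to lose much of their mNeonGreen fluorescence while retaining mScarlet-I, which can create two peaks from one expression state. That situation calls for an mScarlet-I reporter divided by forward scatter.

Your log, though, shows about 18 g/L glucose for the whole run. These cells never went without it, so that explanation does not fit, and you can use the ratio as planned.

1. Remove debris, doublets and budding cells, using the same gates for every sample. Note in your methods that the result describes unbudded cells.
2. Estimate background from an untagged strain and subtract it from each channel. Use single-color controls to correct any spillover.
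3. Keep events whose red signal is clearly above background, since a tiny denominator makes a ratio unstable. Do not require bright green, because that would discard your uninduced cells.
4. Divide green by red for each cell, and plot the values on a scale that displays the dim population properly.
5. Set an induction threshold from a methionine-replete culture measured with the same settings. Check that it falls sensibly between your peaks, and hold it fixed across time points.
6. Divide the number of cells above the threshold by the total number retained. Report this fraction and each group's median ratio, with variation across independent runs.

Keep your constitutive red reference, because it corrects for differences in overall protein production that scatter cannot fully capture. You can describe the peaks as cells with different levels of reporter expression. Comparing your two time points will help you see whether the dim cells are simply responding later.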